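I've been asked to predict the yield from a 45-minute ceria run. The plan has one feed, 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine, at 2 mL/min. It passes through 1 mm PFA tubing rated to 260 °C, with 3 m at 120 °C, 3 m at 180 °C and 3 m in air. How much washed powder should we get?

Heat damage to the plastic comes to mind first, but its rating leaves 80 degrees to spare.

I'm less comfortable about growing particles in a slender tube with only their own mother liquor to move them. Whatever sticks tends to stay and gather more. Mass balance allows about 770 mg of ceria, but this mixture clogs when fed alone, so that figure would promise material from a run that may never finish.

I'll propose a second feed of water at 1.5 mL/min, entering at an unheated T. It will boil, and I want it to: the likely reason this prevents clogging is that steam shoves the reaction droplets forward. So I won't pressurize the line or cut back the water. The outlet stays open, secured in a vented flask behind the hood shield.

With that change, I'll forecast roughly 700 mg of powder, about a fifth of it water, ligand and carbonate.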